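Dear student,

Whenever a preparation sorts material by a property that the target shares with the rubbish, some target gets thrown out. People seeking pathogen proteins in leaf vesicles can lose most of their signal by discarding a medium-speed pellet. The coated compartments they want are probably larger than expected, and so come down early. Repeating such a preparation only repeats the loss, which brings me to your plan.

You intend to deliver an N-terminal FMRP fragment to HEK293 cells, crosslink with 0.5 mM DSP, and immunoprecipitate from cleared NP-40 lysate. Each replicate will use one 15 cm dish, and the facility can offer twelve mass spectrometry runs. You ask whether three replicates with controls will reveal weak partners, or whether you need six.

Every replicate passes through the same spin, which removes large material whether you want it or not. Your bait, like the leaf cargo, will come down early, probably because DSP links its RNA-protein assemblies together. Six replicates would describe the leftovers precisely and could still miss real partners. The botanists can simply purify from their pellet, but you need to keep your bait out of yours.

Your dose makes most of this fragment insoluble, whereas 1–10 µM leaves it in solution. Even a tenfold cut misses that range. Before booking, try 10 µM for 30 minutes at room temperature, bracketed by doses from 0.5 to 100 µM and a zero. Blot pellets beside supernatants, and take the highest dose before bait or endogenous FMRP starts shifting. Then run at least three replicates against identically crosslinked cells lacking bait, keeping the dose and reagent per cell unchanged.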